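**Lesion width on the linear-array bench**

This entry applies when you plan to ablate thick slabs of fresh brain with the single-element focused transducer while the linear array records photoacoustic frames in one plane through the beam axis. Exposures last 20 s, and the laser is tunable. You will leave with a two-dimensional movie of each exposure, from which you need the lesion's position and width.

Most people first outline whatever brightens most. That can miss the core, which in ex vivo mouse brain at 780 nm brightens and then fades during exposure, sometimes ending below its surroundings.

1. Select 780 nm, because other wavelengths are unproven.
2. Compare core, neighbouring and unsonicated traces with histology at a few sites, one heated harmlessly. Labs' results differ, and single-plane slab imaging needs its own check.
3. Compute change relative to a 10 s baseline median. Exclude only pixels that fade from the start, so that the core is retained.
4. Average in concentric elliptical bands shaped like the focus, to pool similarly heated tissue.
5. Fit exponential heating curves to the exposure alone, because cooling also causes fading.
6. Flag R² < 0.95, then calibrate on sections. Require an initial rise above noise, since flat bands also fail.
7. Report the outermost flagged band's inner and outer widths as a rough range, because damage often extends one band farther.

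Use these widths only if fading before switch-off and lesions consistently accompany each other in step 2.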